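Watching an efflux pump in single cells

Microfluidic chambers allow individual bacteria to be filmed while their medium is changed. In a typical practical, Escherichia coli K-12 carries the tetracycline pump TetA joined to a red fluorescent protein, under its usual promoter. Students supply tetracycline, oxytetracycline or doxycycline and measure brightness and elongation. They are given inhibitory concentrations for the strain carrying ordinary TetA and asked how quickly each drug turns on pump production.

Begin by measuring the minimum inhibitory concentration (MIC) of all three drugs against three strains in parallel: one with ordinary TetA, one with the fusion, and one without the pump. Checking tetracycline alone is insufficient. An attached protein can leave one resistance untouched while reducing a closely related one severalfold. How often this happens is unknown, so each pairing needs its own test.

Use doubling concentrations from the pump-free MIC to twice the ordinary strain's. Divide the ordinary MIC by the fusion MIC to obtain the cost of labelling. Divide the fusion MIC by the pump-free MIC to obtain the remaining protection. Repeat any twofold difference before believing it.

A weakened fusion can still report induction if it protects clearly against every drug. One that barely protects should be redesigned.

Choose chamber doses from the fusion's own MICs, checking elongation and brightness across a series. Otherwise, stalled translation may be mistaken for slow induction. Compare any derived mutants with the fusion strain, and confirm claims about native dose dependence by measuring transcripts in the unlabelled strain.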